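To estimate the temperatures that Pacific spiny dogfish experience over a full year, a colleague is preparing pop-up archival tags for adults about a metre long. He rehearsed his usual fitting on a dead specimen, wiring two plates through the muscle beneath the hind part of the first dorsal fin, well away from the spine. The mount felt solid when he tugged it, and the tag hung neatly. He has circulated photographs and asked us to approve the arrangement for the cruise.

A year's temperature record arises only if the fish tows its tag for that whole year, loading the wires as it swims. In the closely related spurdog, wires at his chosen site can slowly pass through the thin muscle, freeing the harness after some six or seven months. Neither a tug nor a successful half-year deployment rules that out. He should move the plates forward so that one wire is held by cartilage.

1. Dissect a specimen of the size to be tagged. Find the cartilage at the base of the first dorsal spine and confirm its clearance from the vertebral column, as there is no established depth.
2. Prepare plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.
3. Lay a pad and plate on each flank below the fin, lining up the front holes with the spine's base.
4. Send the front hollow needle straight across through the cartilage where the spine originates, missing both the hard spine and the vertebrae. It should feel firmer than muscle. This is the decisive step.
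5. Insert the rear needle parallel to the first, one hole spacing back, through the muscle under the fin. Pull the wires through and fix the plates.
6. Size the loop so that the tag streams clear of the fin with little spare cord to snag.
7. Assign a cause to every early ending, and retrieve tags wherever possible. Plates and harness surfacing with a tag point to tissue pull-through. Check recaptured fish for displaced wires.

Those checks matter because support for this placement is thin and confined to large pregnant spurdog. It may well suit his species, but it is untested there, as it is in smaller fish and beyond a year.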